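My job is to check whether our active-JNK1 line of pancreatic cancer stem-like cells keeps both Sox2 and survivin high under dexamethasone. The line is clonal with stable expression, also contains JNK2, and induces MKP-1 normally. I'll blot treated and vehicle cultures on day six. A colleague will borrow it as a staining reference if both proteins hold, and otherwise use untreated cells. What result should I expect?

Loss of the construct from some cells would be the standard worry, but this is a stable clone. I do recognize a treatment that silences related kinases, paired with a rescue that supplies just one. Outputs belonging to the other can then stay down and be mistaken for targets of a different pathway. Survivin probably falls through JNK2 inhibition, so I expect Sox2 to hold and survivin to drop.

For that to mislead anyone, though, somebody has to infer a pathway from it. My colleague needs only to know whether this line retains both proteins. Low survivin disqualifies it whatever the reason, and no isoform knockdown could change that decision.

I'll run the blots as planned. If both proteins hold, I'll hand over the line, and if either falls, I'll recommend the untreated cells.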